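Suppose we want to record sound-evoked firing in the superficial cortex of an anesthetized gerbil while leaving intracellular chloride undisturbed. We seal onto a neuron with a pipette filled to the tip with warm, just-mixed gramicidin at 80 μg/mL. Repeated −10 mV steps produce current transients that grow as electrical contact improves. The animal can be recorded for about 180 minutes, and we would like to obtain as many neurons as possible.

Gramicidin pores conduct in parallel, so N pores of conductance g give a series resistance of approximately Rs = Rpipette + 1/(Ng). At step onset, Rs limits the current, giving Rs in MΩ = 10/Ipeak in nA. Access below 100 MΩ thus means a peak above 0.1 nA.

With concentrated gramicidin already touching the membrane, insertion can start at once. Its speed must come from experience: in living mouse cortex, useful patches get there within about 10 minutes, and the others reportedly never do.

Now let p be the success probability and T the time allowed. Each success costs, on average, (1 − p)/p failures, and hence T(1 − p)/p minutes of fruitless waiting. If p stops rising after 10 minutes, the conventional T of 30–60 multiplies that cost three to six times for no gain.

It follows that we should record when Rs settles below 100 MΩ and start afresh if it is higher at 10 minutes. The premise is weakly established and may differ in gerbils. Plot early time courses, and if successes arrive near the cutoff, hold a few slow patches to see whether a longer T pays.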